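Because a protein's functions share parts, removing one often damages another, and the first gets too much credit.

Take YAP, which regulates genes through several partners. A mutation intended to release the partner TEAD also weakens its hold on SRF. Responses vanish and TEAD looks indispensable, even where depleting TEAD would increase them.

Or take a protein tail that must be phosphorylated to bind 14-3-3. Shortening it reduces both phosphorylation and affinity. In cells those losses multiply, and a moderate weakening of binding looks like its complete abolition.

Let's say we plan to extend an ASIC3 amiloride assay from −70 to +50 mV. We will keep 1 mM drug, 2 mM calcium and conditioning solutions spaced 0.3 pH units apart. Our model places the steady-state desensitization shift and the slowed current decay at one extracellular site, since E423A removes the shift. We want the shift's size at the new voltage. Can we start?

Notice that one substitution supports the whole model. Binding is its supposed target, and gating is the bystander, as SRF and phosphorylation were. E423A substantially displaces desensitization by itself. Overlook that, and you expect a large, voltage-independent shift, and choose spacing too coarse for a small one.

For this channel, the shift falls to around 0.1 unit as positive voltage relieves block, probably reflecting drug action in the pore. The slowed decay survives. Before starting, therefore, tighten the spacing to 0.05–0.1 unit around the control midpoint, retaining acidic points. Interleave both voltages with matched pipette solutions, and determine the voltage dependence of block, decay and midpoint shift individually.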